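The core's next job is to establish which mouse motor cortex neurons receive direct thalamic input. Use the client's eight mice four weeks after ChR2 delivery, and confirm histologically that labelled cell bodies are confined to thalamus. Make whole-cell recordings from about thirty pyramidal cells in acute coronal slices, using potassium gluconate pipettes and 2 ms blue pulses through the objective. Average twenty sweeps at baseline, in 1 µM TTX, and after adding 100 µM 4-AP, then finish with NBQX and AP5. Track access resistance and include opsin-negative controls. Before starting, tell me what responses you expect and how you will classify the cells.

Near −70 mV, I expect connected cells to show an inward current within a few milliseconds of the flash, often followed by later components from recruited cortical neurons. TTX should abolish both. Adding 4-AP should let ChR2 depolarize thalamic terminals enough to restore release, usually with a slower onset, while relayed input stays silent. NBQX and AP5 should then remove what returned.

I could be misled by opsin in cortical neurons, but the histology addresses that, and a photocurrent in the recorded cell would start almost instantly and survive the antagonists. Opsin-negative controls cover light artefacts. Severing the axons in coronal slices doesn't worry me, since terminals can release without their cell bodies, and four weeks is normally enough for expression.

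Vesicle depletion or a fading recording could imitate drug block. At an ordinary spacing of fifteen seconds or so, however, terminals should recover, and four sets of sweeps plus wash-ins take around forty minutes, which is feasible with access tracked. Because the drugs wash out slowly, each full sequence uses a slice. Thirty cells means about four slices per mouse, which is tight but realistic. I am least sure about negatives, since unlabelled axons, cut dendrites or weak expression can hide a real connection.

I'll run the protocol as written. A cell counts as directly innervated if a time-locked current clearly above noise returns in TTX plus 4-AP and disappears with the antagonists. Cells responding only at baseline will be reported as responsive without confirmed direct input, and silent cells as having no detected input. Any that lose stable access before the sequence ends will remain unclassified.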